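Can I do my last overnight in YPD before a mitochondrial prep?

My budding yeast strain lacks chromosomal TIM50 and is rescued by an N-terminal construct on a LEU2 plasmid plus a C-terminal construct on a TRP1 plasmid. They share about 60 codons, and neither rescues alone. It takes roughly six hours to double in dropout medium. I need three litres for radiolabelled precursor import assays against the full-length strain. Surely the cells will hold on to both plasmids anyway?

Keep both selections on, including that last night. Your cells need Tim50 function, and recombination through those 60 codons could supply it from one rebuilt gene. Such cells can lose the other plasmid and outgrow their neighbours, so you would underestimate the import defect.

Use 0.67% yeast nitrogen base, 2% glucose and supplements without leucine and tryptophan for all plates, starters, precultures and main cultures, at 30°C. Grow a full-length control carrying both markers in the same medium.

Plan each stage as doubling time × log2(final OD/initial OD). For you, going from 0.1 to 0.8 takes eighteen hours. Harvest in log phase, and add flasks if you need more material.

Selection can keep full-length protein undetectable, probably by removing recombinants that lose a marker, but some could keep both. Blot every prep beside the control using antibodies that recognise both fragments, and discard any with a full-length band. The evidence for overnight reversion is thin and its mechanism unconfirmed, so that blot is how you will know for your strain.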